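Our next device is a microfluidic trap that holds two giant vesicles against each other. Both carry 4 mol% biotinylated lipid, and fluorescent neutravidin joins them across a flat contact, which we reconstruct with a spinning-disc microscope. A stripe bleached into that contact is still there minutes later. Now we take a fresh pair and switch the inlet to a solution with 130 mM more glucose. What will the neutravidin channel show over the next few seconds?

You should expect dark holes. The lasting stripe tempts you to predict even brightness, but bleaching tests only thermal motion. Water leaving the vesicles opens blisters between them, and the stretched bonds are driven aside, intact, far harder than diffusion could drive them. Because this crowded contact slows water and solute transport, draw the holes small and near its edge, with essentially no linker inside. Then sum the background-subtracted linker signal before and just after opening. A steady total supports displacement. Do check, because the evidence for that conservation is still limited.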